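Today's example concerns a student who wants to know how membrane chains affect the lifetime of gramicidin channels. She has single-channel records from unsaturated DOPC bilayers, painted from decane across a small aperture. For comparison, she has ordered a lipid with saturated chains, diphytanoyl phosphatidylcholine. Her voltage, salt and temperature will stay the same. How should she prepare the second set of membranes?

Ask whether the lipid dissolves. Straight saturated chains, like those of DPPS, can pack so tightly that the lipid stays undissolved in decane. Such a lipid is better deposited from water, with decane brushed on afterward. But look at her chains. Phytanoyl chains carry methyl branches that prevent tight packing, and her lipid dissolves readily in decane. She should therefore paint it just as she painted DOPC, watch the capacitance rise as the film thins, check for a quiet baseline and measure her channel lifetimes.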